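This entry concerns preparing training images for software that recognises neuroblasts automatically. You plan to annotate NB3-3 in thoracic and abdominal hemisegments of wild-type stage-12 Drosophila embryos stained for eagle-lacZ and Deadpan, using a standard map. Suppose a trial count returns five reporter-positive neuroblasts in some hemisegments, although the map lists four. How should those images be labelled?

The usual fix is to discard the surplus detection and label row three, column three as NB3-3, but in the thorax this teaches the software the wrong cell. Five is the correct thoracic count, and four is the abdominal one. The fifth neuroblast occupies the position of abdominal NB3-3 and also expresses Eagle. Prepare the training embryos with an Msh co-stain, which marks the fifth cell but leaves NB3-3 unstained. Keep all five thoracic detections, and give the NB3-3 label to the Eagle-positive, Msh-negative neuroblast immediately lateral to the fifth cell.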